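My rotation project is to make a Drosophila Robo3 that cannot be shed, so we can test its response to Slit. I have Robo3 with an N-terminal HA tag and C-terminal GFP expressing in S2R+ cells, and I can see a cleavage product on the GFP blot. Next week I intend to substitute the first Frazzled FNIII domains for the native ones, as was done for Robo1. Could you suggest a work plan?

Copying Robo1's swap is the natural choice, but in cultured cells Robo3 remains cleaved and stops detectably binding RPTP69d, which increases its surface level. Weak signaling could thus be mistaken for a shedding requirement. Other swap boundaries remain untested.

Find the cut first by running deglycosylated fragments beside Robo3 truncations. Make small edits there, preserving native FNIII domains where possible. At wild-type expression levels, keep mutants with lower GFP fragment/(fragment + full-length) and less HA in the medium. Then require co-immunoprecipitation with both Slit and RPTP69d, plus a normal increase in surface/total receptor when RPTP69d is added.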